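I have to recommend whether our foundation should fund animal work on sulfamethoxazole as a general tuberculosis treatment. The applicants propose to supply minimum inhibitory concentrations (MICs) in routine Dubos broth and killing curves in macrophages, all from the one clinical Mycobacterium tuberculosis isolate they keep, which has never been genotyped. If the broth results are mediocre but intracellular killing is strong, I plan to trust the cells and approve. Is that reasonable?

That pattern could come from an unusually vulnerable isolate. When the methionine synthase MetH is defective, vitamin B12 sensitizes M. tuberculosis to sulfamethoxazole, and a drug that looks weak in B12-free broth can work well in macrophages. With abundant B12, such strains can be over a hundredfold more susceptible than intact ones.

Above all, ask the applicants to add a MetH-intact strain. They should titrate the drug against both strains in Dubos alone, with 0.25–1 µM B12, and with B12 plus 1 mM methionine to measure reversal. Only conditions with growth in the no-drug wells count. The dose that mimics a macrophage is unsettled, so an unchanged MIC needs a retest at 0.3 mM B12.

For any decrease of at least fourfold, request both MICs and the metH sequence. Also request macrophage colony counts for both strains at 0 and 72 hours, untreated and with 40 µg/mL sulfamethoxazole.

Activity confined to a defective isolate supports only a narrower project. Fund the general treatment proposal only if the drug also works against MetH-intact bacteria.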